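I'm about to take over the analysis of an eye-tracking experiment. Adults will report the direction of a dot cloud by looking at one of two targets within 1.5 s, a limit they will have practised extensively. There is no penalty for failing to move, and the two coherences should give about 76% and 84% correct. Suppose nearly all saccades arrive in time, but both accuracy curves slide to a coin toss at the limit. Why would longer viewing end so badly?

My first instinct is that a limit so seldom missed can't matter, but that doesn't follow. With short, practised deadlines in motion discrimination, estimated accuracy can reach chance while omissions stay rare. Merely chopping off a fixed-bound model's slow responses would then leave its late accuracy too high.

How much can I explain? A choice needing no net evidence is at chance at any coherence. People do demand progressively less evidence when misses are heavily penalized. Ours aren't, so they might do that, or hold their criterion and guess when time feels short.

Since labs get differing results, I need to verify ours. I'll count omissions, put confidence intervals on accuracy by latency, and run our curve fit on simulated fixed-bound trials, in case sparse late saccades create a false endpoint. Then I'll compare fixed bounds with rising urgency, allowing drift variability in each, on omissions, late accuracy and BIC.

If fixed bounds predict too many misses or too gentle a fall, I'll test urgency against timed guessing and request untimed blocks before naming a cause.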